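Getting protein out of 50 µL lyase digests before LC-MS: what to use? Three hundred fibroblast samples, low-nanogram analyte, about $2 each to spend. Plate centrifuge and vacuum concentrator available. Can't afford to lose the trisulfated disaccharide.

I'd use 96-well 10 kDa ultrafiltration plates with a regenerated cellulose membrane (30 kDa also works). They retain the lyases and pass disaccharides without a precipitation step. Polyethersulfone and polypropylene filter plates can shed PEG-like polymers that interfere with MS. Four plates may fit your budget, but get a quote.

1. Prerinse twice with 100 µL water to remove membrane additives.
2. Add internal standard to each digest, ideally isotope-labelled trisulfated disaccharide, or otherwise ΔUA2S-GlcNCOEt6S.
3. Load and spin at about 1,500 g for 20 to 45 minutes, collecting into polypropylene.
4. Rinse twice with 50 µL of 50 to 100 mM ammonium bicarbonate and pool the filtrates. This recovers held-up liquid and weakens ionic binding to protein.
5. Dry without heat or added acid, since N-sulfates are acid-labile.
6. Redissolve in water first, adding acetonitrile afterwards if you run HILIC.

If you use a BEH Amide column and a calcium buffer, add EDTA after digestion (2.5 mM, or more if needed to exceed the calcium), since free calcium may degrade the separation.

Before committing samples, scan a filtered blank for polymer peaks 44 Da apart, and spike low-nanogram standards into pooled digest before and after cleanup, in triplicate. Aim for at least 80% trisulfated recovery, similar to the other disaccharides. If it is low, add a stronger bicarbonate rinse.

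If plates cost too much, heat at 95 °C for five minutes, spin and transfer the supernatant. That is nearly free but leaves more protein, so use a guard column and repeat the recovery check. Avoid acetonitrile or ethanol precipitation, which can take the trisulfated disaccharide into the pellet, especially with calcium present.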